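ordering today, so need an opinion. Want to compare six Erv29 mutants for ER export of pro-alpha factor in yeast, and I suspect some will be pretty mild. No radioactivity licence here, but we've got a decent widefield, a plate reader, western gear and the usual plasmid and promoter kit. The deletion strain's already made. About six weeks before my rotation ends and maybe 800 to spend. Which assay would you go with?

I'd go with a quantitative western for the ER form of pro-alpha factor. Wild type clears it quickly, so a mild export defect shows up as an increase over a low background.

Order mutagenesis primers, sequencing, Endo H and an anti-HA or anti-Myc antibody, which should fit your budget. Unless you can borrow alpha factor antiserum, tag the precursor at its C terminus, leaving alone the pro region that Erv29 recognises. Express the Erv29 mutants from their own promoter on a CEN plasmid, since overexpression can hide mild defects. Erv29 is reused, so native levels might hide them too. To check, try wild type under two or three weaker promoters from your kit, and retest normal-looking mutants beside it under the weakest that still clears the precursor.

Spend the first two weeks cloning and checking that empty vector accumulates clearly more precursor than wild-type Erv29. Harvest about 2 OD units of log-phase cells straight into TCA. Look for a band in the 25 to 30 kDa region that shifts down with Endo H. Then run four independent transformants per mutant, normalising to total protein, with a dilution series to check linearity. Blot Erv29 too if you can, to spot unstable mutants and confirm any reduction.

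For borderline ones, add a cycloheximide chase at 0, 5, 10 and 20 minutes. If tagging fails, use a halo assay on a MATa bar1 lawn. It's cheap, but needs your strain to be MATalpha and may miss the mild mutants.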